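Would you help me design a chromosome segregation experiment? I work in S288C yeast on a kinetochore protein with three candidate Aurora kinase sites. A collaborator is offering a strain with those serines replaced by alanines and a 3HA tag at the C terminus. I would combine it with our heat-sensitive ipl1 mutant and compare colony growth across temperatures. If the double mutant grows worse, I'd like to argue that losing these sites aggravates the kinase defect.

The usual approach is to cross the strain on offer and attribute any change to the alanines. Its flaw is that the HA tag travels with them, and other differences in your collaborator's stock may come along too.

The direction of an interaction can be at stake. In W303, the untagged phosphosite allele net1-6cdk suppresses heat-sensitive mitotic exit mutants, but a version ending in TEV-9Myc worsens two of them, according to a brief report. That might reflect the tag, the tag combined with the substitutions, or a hidden genetic difference. Nothing comparable is established for your protein, HA or S288C, so you will need to check directly.

Start by placing only the three substitutions at the native locus, in the same background as your ipl1 mutant. Delitto perfetto will do this without leaving a marker or scar. Confirm the result by sequencing. This is the strain your argument depends on.

Next, verify any phenotype already expected of the substitutions. Sharing that phenotype won't show that the HA version is equivalent in crosses. Both forms of net1-6cdk block early Cdc14 release despite their reported disagreement on plates.

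Then cross the untagged allele to ipl1, and prepare the tagged double mutant in the same background. Grow everything at a permissive temperature and spot tenfold dilutions of both doubles, the single mutants and wild type on shared plates. Include temperatures where ipl1 alone grows and where it fails, so that you can see suppression as well as the enhancement you expect.

If the two doubles behave alike, HA isn't deciding this interaction. If they differ, test an HA-tagged wild-type allele, with and without ipl1, and independent isolates. An effect of the tagged wild type would point to the tag, while disagreement among isolates would point to another genetic difference.

Argue that losing the sites aggravates the kinase defect only if the untagged double mutant shows it.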